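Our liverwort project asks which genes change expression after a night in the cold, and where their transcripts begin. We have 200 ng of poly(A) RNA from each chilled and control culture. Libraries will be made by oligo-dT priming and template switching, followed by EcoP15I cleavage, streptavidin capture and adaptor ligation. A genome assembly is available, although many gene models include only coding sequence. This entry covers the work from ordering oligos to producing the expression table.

1. **Order both the oligo-dT primer and the template-switching oligo (TSO) with 5′ biotin-TEG.** Labeling only the TSO seems logical, but a bare primer can yield byproducts containing its own sequence, and the modification suppresses them. Follow the primer's label with an EcoP15I site and 20 dT residues. Follow the TSO's with a unique handle and an EcoP15I site.

2. **Confirm that only the TSO has that handle.** Poly(A)-end fragments will now bind the beads too, and the final PCR must exclude them. Do not count on this design if the handle is shared or capture alone selects 5′ ends.

3. **Reverse-transcribe at least 100 ng of poly(A) RNA with about 1.2 µM of each oligo.** Hydrolyze the RNA to free the cDNA.

4. **Run about three PCR cycles with biotin-TEG on both primers.** This supplies labeled, double-stranded DNA for cutting.

5. **Digest, capture and ligate.** Use an adaptor with a degenerate two-base 5′ overhang, since the cut ends vary.

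6. **Amplify for about twelve cycles from the adaptor and TSO handle.** Excise the band matching both adaptors plus roughly 25 bases to exclude other products.

7. **Sequence a pilot from the ligated adaptor.** This avoids identical read starts. Before filtering, measure the fraction containing the oligo-dT primer's sequence in either orientation, because evidence for suppression is thin and its extent is unknown.

8. **Extend gene models over the observed tag peaks.** Coding regions alone miss many starts. Avoid overlapping same-strand neighbors.

9. **Report gene tags × 1,000,000 / all mapped tags.** Length correction is unnecessary for end counts.

10. **Check selected genes by qRT-PCR.** Rely chiefly on fold changes, and remember that internal EcoP15I sites can skew nearby counts about threefold.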